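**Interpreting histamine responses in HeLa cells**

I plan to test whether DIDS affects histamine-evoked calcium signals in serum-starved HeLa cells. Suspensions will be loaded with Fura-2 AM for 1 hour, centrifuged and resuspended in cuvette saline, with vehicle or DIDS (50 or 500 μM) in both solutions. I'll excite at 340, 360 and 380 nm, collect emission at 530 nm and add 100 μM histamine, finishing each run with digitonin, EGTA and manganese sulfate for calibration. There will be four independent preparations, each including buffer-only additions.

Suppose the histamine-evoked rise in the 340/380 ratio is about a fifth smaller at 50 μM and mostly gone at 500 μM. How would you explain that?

Let's follow the light first. DIDS is a stilbene that absorbs strongly near 340 nm, and we have left it in the cuvette. With a rough extinction coefficient of 30,000 to 40,000 per molar per centimetre, 50 μM gives an absorbance of 1.5 to 2 across a centimetre. At 500 μM, essentially no 340 nm light reaches the centre. It absorbs much less at 380 nm, so ratioing cannot cancel the loss.

DIDS also fluoresces, and its emission tail can add background at 530 nm, compressing the response further. These effects are ample to explain both reductions. Buffer additions won't reveal them, and although calibration might rescue the lower dose, it cannot recover a signal that was never excited.

Our likeliest explanation is therefore optical interference, and we cannot infer that calcium signalling was inhibited. We should compare the raw traces and the digitonin-to-EGTA range, expecting that range to shrink with DIDS too. We can confirm this by adding DIDS to cell-free Fura-2 salt at fixed calcium concentrations. To see whether any biological effect remains, we should repeat with a visible-excited indicator such as Fluo-4, checking it against DIDS in the same way.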